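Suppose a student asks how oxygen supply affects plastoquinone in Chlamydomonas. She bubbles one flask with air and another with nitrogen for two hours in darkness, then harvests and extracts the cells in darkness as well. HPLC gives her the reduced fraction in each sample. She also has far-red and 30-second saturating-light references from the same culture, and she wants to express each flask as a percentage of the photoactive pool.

When would we distrust that scale? We would distrust it after minutes of illumination, which can push reduction beyond the brief reference, probably through exchange with stored plastoquinone. Her flasks received no light, so she can proceed normally. She takes each reduced fraction, F, calculates 100 × (F − F_ox)/(F_red − F_ox), and reports that percentage alongside F and both references. She should expect aerated cells near the bottom and anoxic cells near the top. Indeed, these dark treatments are useful checks on the references themselves.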